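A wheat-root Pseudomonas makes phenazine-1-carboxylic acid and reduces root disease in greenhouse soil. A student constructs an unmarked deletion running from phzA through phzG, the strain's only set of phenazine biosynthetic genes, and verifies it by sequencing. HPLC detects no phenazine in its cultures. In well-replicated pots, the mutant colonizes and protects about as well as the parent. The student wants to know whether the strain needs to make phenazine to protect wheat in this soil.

Report that the strain's phenazine production is probably dispensable under these conditions, using the ordinary comparison of mutant and parent.

**Question 1. When would that reading be unsafe, and why is it sound here?**

It is unsafe when a mutant lacks only an early enzyme or a global activator. Later enzymes may then remain active and complete the product from an intermediate supplied by roots, soil or other microbes. Such a strain can be a nonproducer in a flask and a producer in a pot. Resolving that takes a downstream deletion in the same background and a feeding test. Here, however, the deletion covers the entire pathway, and there is no second copy. The enzymes that would process a borrowed intermediate are already gone, so those extra experiments are unnecessary.

**Question 2. How should the student finish the analysis?**

First, document the deletion boundaries and the HPLC result, with the parent as the positive control. Second, confirm that untreated plants developed enough disease for protection to be measurable. Third, estimate each strain's protection relative to those plants, treating the pot as the experimental unit. Fourth, calculate the difference between mutant and parent with a confidence interval, and check that it excludes a loss large enough to matter. A nonsignificant test alone would not establish similarity. Finally, present the root counts to show that the strains were compared at similar population sizes.

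**Question 3. How far does the conclusion extend?**

It covers production by this strain, on this host, in this soil. It does not show that phenazine is inactive, that it never helps elsewhere, or that resident bacteria make none. Another protective trait could also overlap with it. Provided that the interval is narrow enough, the student can write that the strain protects wheat without making phenazine and move on to other candidate mechanisms.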